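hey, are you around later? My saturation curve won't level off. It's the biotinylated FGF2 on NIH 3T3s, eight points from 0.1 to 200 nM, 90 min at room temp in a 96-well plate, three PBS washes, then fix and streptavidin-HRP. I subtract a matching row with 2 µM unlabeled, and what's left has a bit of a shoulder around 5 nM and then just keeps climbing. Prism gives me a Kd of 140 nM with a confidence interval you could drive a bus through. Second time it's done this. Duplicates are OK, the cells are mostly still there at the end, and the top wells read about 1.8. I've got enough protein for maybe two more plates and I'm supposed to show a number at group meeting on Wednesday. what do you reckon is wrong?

My bet is that you're seeing two kinds of site. FGF2 binds its receptors tightly, but 3T3s also carry far more heparan sulfate, which PBS won't strip. Cold FGF2 competes there too, so it survives your subtraction. The shoulder may include receptor binding, while the climb is probably heparan sulfate. I wouldn't quote 140 nM, since the fit has no plateau to work from.

On the next plate, bind for two to three hours at 4 °C, because uptake at room temperature can add to the climb. Before fixing, wash twice briefly with cold 2 M NaCl in 20 mM HEPES, pH 7.4, then with PBS. That removes FGF2 from heparan sulfate and largely spares receptor binding. Use ten or so points from 10 pM to 20 nM, which also saves protein, with matching competition wells. Keep a PBS-only set alongside, and if salt removes the climb, you have your answer.

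The other suspect is FGF2 sticking to plastic, so block with 1% BSA, keep BSA in the binding buffer, and include cell-free wells at the top dose. Add wells without ligand for streptavidin and peroxidase background. Expect a much smaller signal that needs longer development. Pipette gently, and stain with crystal violet afterward to catch uneven cell loss.

If it plateaus, use the last plate to repeat it, and fit total and nonspecific binding together. Call the result an apparent Kd, since ligand depletion can distort the lowest points. If salt strips the cells, try a wash with about 10 µg/mL heparin instead, though that separates the sites less cleanly. If the cells stay but the signal vanishes, you probably need FGFR1-overexpressing cells or iodinated FGF2.

For Wednesday, try a two-site fit on your existing plates, but only show the high-affinity value if its interval is sensible. Otherwise, show the curve and say there's a shoulder near 5 nM plus a component that doesn't saturate by 200 nM.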